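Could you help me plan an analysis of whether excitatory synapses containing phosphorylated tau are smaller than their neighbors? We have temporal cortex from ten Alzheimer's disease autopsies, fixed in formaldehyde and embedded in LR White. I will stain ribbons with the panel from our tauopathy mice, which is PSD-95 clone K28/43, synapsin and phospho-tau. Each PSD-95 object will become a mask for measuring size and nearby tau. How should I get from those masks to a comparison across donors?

First replace K28/43 with a clone verified on your own autopsy blocks. Start with K28/77, alongside K28/74 and K28/37. Although K28/43 labels embedded mouse and surgical cortex well, it can give almost no specific signal in identically processed autopsy cortex. Your masks would then be mostly background specks, making their sizes and tau content meaningless. The evidence is limited and qualitative, so include K28/43 in the pilot to see for yourself.

1. Titrate each clone on serial 70 nm sections from several donors, co-labeling with synapsin and an independent PSD-95 antibody.

2. Check that puncta usually span two or more sections, sit beside synapsin, and avoid nuclei and inhibitory synapses. Exclude autofluorescent lipofuscin.

3. Define synapses with the reference marker. Rank clones on both sensitivity, meaning synapses detected per unit volume, and specificity, meaning synapses detected divided by all that clone's puncta.

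4. If none passes, request more siblings, including archived ones, before altering the protocol. Weaker fixation can compromise other targets, and removing resin damages ultrastructure.

5. Only if that leaves dozens of candidates, prescreen on cells. Transfect about half of a COS-1 culture with PSD-95 and a marker. After three days, pellet, fix and embed it like your tissue. Stain 400 nm sections in 96-well plates, score selective labeling of marked cells from 0 to 4, and advance scores of at least 2. This misses some usable clones and does not model postmortem change, so confirm on donor sections.

6. Build masks with the winning clone throughout, including in any mice you compare.

Then compare tau-positive and tau-negative object sizes within each donor, treating donors as your replicates. If you also find reduced density, reproduce it with a second clone before interpreting it. Even working clones may not recover the densities seen in surgical tissue.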